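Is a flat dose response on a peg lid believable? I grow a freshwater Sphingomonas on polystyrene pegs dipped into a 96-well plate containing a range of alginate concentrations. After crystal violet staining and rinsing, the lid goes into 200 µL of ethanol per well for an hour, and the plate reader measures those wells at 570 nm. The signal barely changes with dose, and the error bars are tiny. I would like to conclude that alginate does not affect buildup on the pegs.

You can't tell yet, since the reader sees only what came off the pegs. Your comparison assumes that ethanol removes the same proportion of stain at every dose. Alginate may alter the film's density or composition, and if that makes it retain more dye, a rising curve can look flat with excellent precision.

Drain the same lid and inspect it over something white. Then lower it into a fresh plate holding 200 µL of 10% (v/v) acetic acid per well, covering the stained zone on every peg. Leave it for an hour and read at 570 nm against the acid. Repeat for the whole lid if any pegs stay purple. Include cell-free pegs at each dose as blanks, because alginate itself can bind the stain.

Plot both fractions against dose. Absorbance depends on the solvent, so make standards in each, at the same well volume, before adding anything together:

Dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.

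Sum the masses for each peg and divide the ethanol mass by that sum. If this recovery is nearly complete or equal across doses, ethanol alone was adequate. Otherwise, use the totals for your curve.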